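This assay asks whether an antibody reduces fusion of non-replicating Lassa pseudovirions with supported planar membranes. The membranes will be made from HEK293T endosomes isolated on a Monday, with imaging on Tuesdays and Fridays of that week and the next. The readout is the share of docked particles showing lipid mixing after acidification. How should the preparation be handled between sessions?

Keep the endosomes at 4 °C and finish them within two weeks.

1. Label the tube with its date and "Do not freeze." Endosomes frozen at −80 °C make malformed membranes that cannot support fusion.
2. Each session, confirm that membranes are smooth and that particles fuse without antibody. Docking stays normal after freezing, so it cannot reveal the damage.
3. Compare antibody samples with that day's control from the same tube. Activity falls by about a quarter over the fortnight, which could otherwise resemble inhibition.
4. After day fourteen, isolate again.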